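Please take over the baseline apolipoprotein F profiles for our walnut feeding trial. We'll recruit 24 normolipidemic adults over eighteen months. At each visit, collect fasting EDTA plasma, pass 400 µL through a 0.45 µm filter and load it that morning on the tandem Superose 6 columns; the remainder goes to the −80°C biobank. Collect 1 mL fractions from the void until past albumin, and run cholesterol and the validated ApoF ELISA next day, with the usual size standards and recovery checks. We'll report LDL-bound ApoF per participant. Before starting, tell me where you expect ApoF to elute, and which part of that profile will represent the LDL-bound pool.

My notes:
ApoF is only about 30 kDa, but it travels on lipoprotein particles, so its carriers will set its position. In normolipidemic plasma I expect most of it in a complex of roughly 470 kDa, near the ferritin standard and on the early side of HDL cholesterol. A smaller share should come earlier, with LDL, and little should follow albumin. The question is whether ApoF in the LDL fractions could be there for some other reason.

Spillover from the main complex is the first candidate. However, LDL is a particle of a few megadaltons, and tandem Superose 6 columns should put several millilitres between them. A 400 µL load and 1 mL fractions ought to preserve that separation. Remnants and Lp(a) can overlap the front of LDL, but these are fasting, normolipidemic people, in whom LDL will usually far outnumber both. Neither seems large enough to change a baseline description.

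Aggregation or redistribution during storage could also move ApoF into earlier fractions, which would matter if I were running eighteen months of banked samples. But each sample goes on the column the morning it is drawn, and only the remainder is frozen. EDTA limits oxidation, and the filter pores are about twenty times the diameter of LDL. Once fractions are separated, waiting overnight cannot move ApoF between tubes. A falsely small LDL signal from adsorption or poor detection is covered by the recovery checks and validated ELISA.

Finally, column drift over such long recruitment could shift material across a fixed volume window. Each run has its own cholesterol profile, though, so LDL is located afresh for every participant.

I'll run the protocol as written. The LDL-bound pool will be the smaller, earlier ApoF component, summed across the LDL cholesterol peak and ending at the trough before the larger ApoF peak. I'm confident of that order and assignment, and less sure of the exact share, which should be a minority that varies between people.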